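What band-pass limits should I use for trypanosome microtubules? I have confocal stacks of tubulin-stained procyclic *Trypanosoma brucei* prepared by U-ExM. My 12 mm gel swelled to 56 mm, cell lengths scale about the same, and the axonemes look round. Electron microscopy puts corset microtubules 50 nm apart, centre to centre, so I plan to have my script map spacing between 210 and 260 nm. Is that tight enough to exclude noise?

Measure the period with a broad search before choosing any limits. Expect about 300 nm, which your window would exclude. The corset shows an apparent sixfold expansion even when the gel, cell length and axonemes suggest about 4.7-fold. Structures probably swell differently according to composition, so your checks cannot calibrate it.

Pick about ten flat patches near the coverslip and average only the planes containing the corset layer. Take each patch's 2D Fourier transform and search perpendicular to the microtubules over 0.8–2 times your prediction, roughly 190–470 nm. Note the dominant band's limits, using period = 1/frequency. Inverse-transforming that band should restore the stripes, while inverse-transforming everything else should largely lose them.

Then centre your script's window on the measured mean and cover the variation between patches. Something like 240–380 nm is likely, but the 300 nm figure has limited support from one protocol, so let your patches decide. Report measured period divided by 50 nm as the apparent local factor, alongside the gel factor.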